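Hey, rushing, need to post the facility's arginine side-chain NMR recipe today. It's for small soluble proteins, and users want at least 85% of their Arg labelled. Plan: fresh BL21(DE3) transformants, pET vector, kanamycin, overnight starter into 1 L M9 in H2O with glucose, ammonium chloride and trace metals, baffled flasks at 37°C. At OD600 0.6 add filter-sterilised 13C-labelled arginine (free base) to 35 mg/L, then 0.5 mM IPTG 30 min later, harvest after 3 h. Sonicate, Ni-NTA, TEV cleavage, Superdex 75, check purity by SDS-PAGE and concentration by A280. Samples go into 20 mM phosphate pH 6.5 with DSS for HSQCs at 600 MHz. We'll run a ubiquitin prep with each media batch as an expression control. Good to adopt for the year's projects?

Let's put the arginine we add next to the arginine the cells will use. One litre of E. coli holds roughly 0.4 g of dry mass per OD unit, and arginine makes up about 5% of that, so each unit of growth costs roughly 20 mg. If we go from OD 0.6 to around 2 over those three and a half hours, we need nearly 30 mg for protein alone. Polyamine synthesis takes perhaps another 5 mg, and a well-growing culture or arginine-rich target takes more. Our 35 mg therefore leaves essentially no margin.

What happens if it runs out? BL21(DE3) makes its own arginine, and the supplement suppresses that pathway only while it lasts. The cells then resume synthesis from unlabelled glucose and keep expressing. If the final quarter of our protein is made after exhaustion, labelling is at best about 75%. Nothing in the plan would flag this, because the gel, A280 and ubiquitin yield would look normal, and the HSQC would simply have weaker peaks in the right places.

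The other worries hold up less well. Thirty minutes should be ample for uptake and feedback inhibition, since the internal free pool turns over within minutes. Leaky expression before the addition should contribute little compared with three hours of induction. Scrambling through the main arginine breakdown pathway is mostly a problem under nitrogen limitation, which ordinary ammonium levels should prevent. The free base amounts to only about 0.2 mM, far too little to shift the pH of M9.

I am fairly confident that the recipe risks missing 85% in some preps, although slow-growing cultures may pass. Post it with two changes. Raise the labelled arginine to about 150 mg/L, giving roughly fourfold headroom. Then measure incorporation by mass spectrometry, comparing labelled and unlabelled arginine-containing peptides from the ubiquitin control and the first prep of each new target, before promising users that figure.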